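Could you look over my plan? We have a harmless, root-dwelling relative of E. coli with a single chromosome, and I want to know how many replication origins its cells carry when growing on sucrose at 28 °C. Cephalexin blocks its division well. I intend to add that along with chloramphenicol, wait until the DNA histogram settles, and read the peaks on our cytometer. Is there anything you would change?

Reading those peaks as starting origins is customary, but it can overcount. In E. coli, initiation persists longer under chloramphenicol than under rifampicin, although translation stops almost immediately. The added rounds finish, giving tidy peaks and perhaps a quarter too many origins.

Use rifampicin with cephalexin, starting from the E. coli doses of 300 and 36 µg/ml, and confirm that they work in your species. Findings vary between labs, so split one culture and compare both drug pairs once the histograms stabilize. Treat any chloramphenicol figure as an upper bound.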